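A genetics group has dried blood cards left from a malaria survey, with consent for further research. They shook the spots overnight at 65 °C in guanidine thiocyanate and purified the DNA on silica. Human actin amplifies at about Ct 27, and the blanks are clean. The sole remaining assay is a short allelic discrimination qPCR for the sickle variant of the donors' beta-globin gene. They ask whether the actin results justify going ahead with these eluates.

Start with how a Ct arises. If a spot holds N target copies and extraction recovers a fraction r, efficient amplification gives Ct = a − log₂(Nr), where a is a constant for the assay and volumes used.

For two extractions of matching spots, N and a cancel, leaving r(new)/r(reference) = 2^(reference Ct − new Ct).

Each target has its own r. A control therefore speaks for a target only when their recoveries move together. That condition can fail for sparse Plasmodium DNA, which may become undetectable after a night in hot guanidine thiocyanate even as human recovery improves. Parasite testing calls for one to two hours of lysis and a weak parasite-positive control.

Here the target is beta-globin. It comes from the same white-cell nuclei as actin, at a similar abundance, and both amplicons are short. The actin Ct is thus a reasonable measure of the template available for genotyping.

The group should use the existing eluates, include known genotypes and no-template wells, and call the clusters as usual. Re-extraction is unnecessary.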